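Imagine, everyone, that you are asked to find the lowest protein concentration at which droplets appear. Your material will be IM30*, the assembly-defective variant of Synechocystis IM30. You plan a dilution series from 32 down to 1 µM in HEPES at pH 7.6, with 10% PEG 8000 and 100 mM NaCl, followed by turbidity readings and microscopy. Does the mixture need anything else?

It needs nothing else. You may remember that wild-type IM30 aggregates in this mixture, and that we add 3 M urea to break up its barrels and obtain droplets. But look at which protein you have. The mutation has already done that job, and urea would only weaken its condensation and distort the threshold you want. So make the dilutions as planned, read 350 nm at five minutes, and look for spheres at fifteen. Expect them from roughly 4 µM upward, and report the lowest concentration that shows them.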